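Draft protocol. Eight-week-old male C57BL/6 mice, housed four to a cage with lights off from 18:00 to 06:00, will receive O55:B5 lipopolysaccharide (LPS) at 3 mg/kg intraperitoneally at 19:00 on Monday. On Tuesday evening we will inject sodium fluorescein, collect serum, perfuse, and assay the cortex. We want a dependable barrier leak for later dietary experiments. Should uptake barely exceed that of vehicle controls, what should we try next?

Comments. Everything rests on a single exposure, so the tempting adjustment is to make it bigger. But a stimulus that acts throughout the body grows more dangerous as it grows more effective, and there need not be any dose that is both sufficient and safe.

With one evening LPS injection, moving from 3 to 5 mg/kg can buy some leak at the price of deaths. Your diets would then be compared among survivors only. Repeating a smaller dose can give consistent leak with negligible mortality. Why it helps is untested, and other laboratories report mixed results, so establish it in a small cohort first.

1. Verify that the room's lights follow their schedule, and use one LPS lot, thawing aliquots no more than twice.
2. At 19:00 on Monday, under red light, inject 2 mg/kg intraperitoneally from a 0.5 mg/mL solution in PBS. Give controls PBS.
3. Repeat at 19:00 on Tuesday using Monday's weights, and monitor weight and humane endpoints throughout.
4. Begin the fluorescein assay at 19:00 on Wednesday.
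5. Proceed to the diets only if the treated mice survive and their uptake stands clear of the controls.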